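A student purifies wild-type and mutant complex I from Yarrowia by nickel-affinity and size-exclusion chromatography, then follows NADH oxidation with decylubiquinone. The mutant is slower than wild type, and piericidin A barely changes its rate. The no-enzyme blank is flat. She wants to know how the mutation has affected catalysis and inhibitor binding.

**1. Has she shown that the mutant is active and resistant?**

She has not. The alternative NADH dehydrogenase NDH2 can pass through both columns, catalyzes the same electron transfer and is insensitive to piericidin. It could supply the whole rate. Blanks miss it, and its amount varies too much for a fixed correction.

**2. Which measurement would settle the matter?**

She should use 200 µM deamino-NADH, which complex I accepts and NDH2 essentially does not. She should assay both enzymes with 200 µM decylubiquinone, with and without 1 µM piericidin, following A340 minus A380 (4.81 mM⁻¹ cm⁻¹). Insensitive activity confined to parallel NADH wells indicates NDH2. An inhibited deamino-NADH rate clearly above that of inhibited wild type suggests resistance, which needs confirming by titration.

**3. If the new rate matches inhibited wild type and ignores piericidin, should she normalize it to complex I content?**

No, because that rate is background. At a quarter of wild-type content, normalization would quadruple it. She should report no detectable activity and list content separately.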